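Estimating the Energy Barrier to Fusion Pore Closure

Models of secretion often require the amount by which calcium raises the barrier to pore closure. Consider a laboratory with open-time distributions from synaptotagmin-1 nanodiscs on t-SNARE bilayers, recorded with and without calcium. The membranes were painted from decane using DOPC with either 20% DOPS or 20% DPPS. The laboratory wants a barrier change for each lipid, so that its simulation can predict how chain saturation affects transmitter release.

For a single open state with an unchanged kinetic prefactor, the barrier change is RT ln(mean open time with calcium / mean open time without calcium). Assigning that value to a lipid requires the lipid to be present. DPPS is poorly soluble in decane, so these painted membranes may hold less than intended, and no calculation can repair the unknown deficit. Borrowing the DOPS value would erase the saturation effect from the model. New recordings are needed, with both compositions prepared as follows.

1. Prepare 30 mM lipid in pure water. Each mass is total concentration × volume × mole fraction × molecular weight. For 2 mL, use 37.7 mg of DOPC with 9.1 mg of DPPS or 9.7 mg of DOPS.
2. To 5 µL, add 1 µL of t-SNARE liposomes containing about 400 µM lipid and 400 nM protein. This replaces later liposome fusion.
3. Lay the cup horizontally, place the mixture over its aperture and desiccate under vacuum for 60 minutes.
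4. Mount it once dry, and fill the interior (trans) with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Expel the lipid plug by pressing firmly on the top of the cup.
6. Add 25 mM HEPES, 100 mM KCl to the cis side, and reseal with plain decane on a fine brush.
7. Replace the cis buffer. Verify bilayer capacitance and a quiet current, then introduce the v-SNARE nanodiscs. Lower the t-SNARE amount if pores overlap.

Before fitting, test the response to 0.5 mM free calcium. Synaptotagmin-1 pores should become larger and much longer-lived in DOPS only. Synaptotagmin-7 should lengthen openings roughly tenfold in DPPS, showing that this membrane can support a response.

Finally, calculate the barrier changes, estimating uncertainty across independent membranes. A tenfold lengthening corresponds to 2.3 RT. Label the values as belonging to decane-containing bilayers of nominal composition, since the evidence for incorporation is functional only.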